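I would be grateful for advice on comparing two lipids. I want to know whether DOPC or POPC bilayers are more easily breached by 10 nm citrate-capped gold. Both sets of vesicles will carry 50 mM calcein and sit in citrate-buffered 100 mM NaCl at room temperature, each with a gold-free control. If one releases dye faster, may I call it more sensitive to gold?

That layout would rank their sensitivity to gold plus salt. Both lipids form fluid phosphocholine bilayers, which leak rapidly when your particles and NaCl are together and negligibly with either separately. Your controls will look reassuring without revealing this, so add a NaCl-free arm for each lipid.

Load the calcein in 3 mM citrate at pH 6.5, and gel-filter each preparation into 500 mM sucrose with 3 mM citrate. Divide it between that medium and your saline at 250 μM lipid, with and without gold. Two lipids in triplicate will take 24 wells.

Excite at 494 nm and follow emission at 514 nm. Finish with 10% (v/v) Triton X-100, allowing 30 minutes before reading the maximum. Subtract the gold-free trace for the same lipid and medium, then normalise to that maximum.

Expect both lipids to retain nearly all their dye in sucrose. Any difference in saline is still a valid result, so present it as "faster release with gold in 100 mM NaCl" and put the sucrose curves beside it.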